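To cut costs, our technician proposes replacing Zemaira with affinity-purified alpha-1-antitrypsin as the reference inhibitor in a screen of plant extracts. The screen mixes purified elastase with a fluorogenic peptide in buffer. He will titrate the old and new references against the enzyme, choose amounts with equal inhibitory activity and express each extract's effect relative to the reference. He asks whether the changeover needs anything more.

His titration is sufficient. This swap would be a mistake in an experiment transferring filtrate from treated PBMCs to LPS-stimulated cells. There, native Zemaira brings IL-1β release down and affinity-purified protein shows no detectable benefit, so replacements need testing side by side on cells.

His screen involves only an enzyme, its substrate and inhibitors in buffer. The reference's sole job is to block elastase, which is exactly what he is matching. He needs neither a cell pilot nor thiol measurements. Approve the changeover at equal inhibitory activity.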